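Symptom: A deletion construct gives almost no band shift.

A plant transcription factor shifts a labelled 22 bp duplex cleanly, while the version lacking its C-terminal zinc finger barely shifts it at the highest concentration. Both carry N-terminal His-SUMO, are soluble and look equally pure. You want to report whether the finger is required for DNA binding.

Possible causes: The finger may supply most of the affinity. Alternatively, His-SUMO may obstruct a second binding surface. The intact factor can tolerate this because its finger still grips DNA, whereas the deletion has nothing to fall back on. Normal binding by the tagged intact protein therefore does not clear the tag.

What to do:

1. Treat both proteins with SUMO protease, then remove the tag, protease and uncut fusion. This is the decisive control. If cleavage fails, remake both with a C-terminal tag.
2. Titrate the original and new pairs against about 1 nM duplexes of 20, 40 and 60 bp, matching buffer and GC content. Short DNA can conceal a real contribution.
3. Calculate R = KD(deletion)/KD(intact) for every condition. If tagged R divided by untagged R differs from one beyond replicate error, the tag changes the deletion's effect.
4. Check whether the deletion alters oligomerization.

What to report: Favour the untagged result. Write "required" only if binding disappears in every arrangement and at every length. Write "contributes" if it weakens.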